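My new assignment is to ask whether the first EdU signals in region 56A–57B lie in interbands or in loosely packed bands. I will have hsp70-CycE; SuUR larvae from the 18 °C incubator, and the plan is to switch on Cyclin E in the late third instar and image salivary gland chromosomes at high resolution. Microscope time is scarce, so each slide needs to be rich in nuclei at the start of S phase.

The reflex with any hsp70 construct is half an hour at 37 °C. That would waste my slides, because in this stock it sends gland nuclei into S phase at scattered times. If I dissected early, many would be blank. If I waited the two or three hours needed for all to label, the leaders would be past the stage I want. Uneven recovery from a transcription block might be responsible, but that is unproven.

A 35 °C pulse tightens entry to something like 20 minutes. Very early nuclei appear in every gland at 70 minutes, and all nuclei label by 90. The induced early pattern in 56A–57B also matches the natural one.

I need larvae close to pupation, when natural S phases are rare. On the first day I will confirm both time points beside unshocked larvae of the same stage, scoring patterns as well as the labeled fraction. For imaging, I will give 30 minutes at 35 °C, allow 70 minutes at room temperature, dissect, label for 7–10 minutes in 4 µM EdU, and fix at once.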